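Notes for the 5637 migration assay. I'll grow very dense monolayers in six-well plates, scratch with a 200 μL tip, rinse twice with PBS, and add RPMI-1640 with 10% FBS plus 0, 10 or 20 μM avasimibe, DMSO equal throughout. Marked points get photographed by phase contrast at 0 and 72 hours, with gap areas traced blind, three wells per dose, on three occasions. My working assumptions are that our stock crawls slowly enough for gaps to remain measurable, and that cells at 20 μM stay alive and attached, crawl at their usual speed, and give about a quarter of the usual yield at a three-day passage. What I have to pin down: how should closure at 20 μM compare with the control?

At first sight, cells that crawl at the same speed should close the gap equally. However, a scratch also fills through division, and 72 hours in 10% FBS allows roughly two to three doublings. A quarter of the usual yield, without cell loss, means about two fewer doublings, so 20 μM nearly stops growth.

Could high density suppress division in the controls too? It will slow growth deep in the monolayer, but scratching frees the edge cells to divide. Controls keep supplying new cells to the advancing sheet, while treated cells must mostly stretch the existing population. Over three days that should matter, and blind tracing and replication cannot remove it.

To isolate migration, I'll block division in every group with a tolerated mitomycin C pretreatment, confirm the block with EdU, and image at 12–24 hours, or track individual edge cells.

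As planned, I expect less closure at 20 μM than in the control, even with crawling unchanged, so a wider gap would not show that avasimibe inhibits migration.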